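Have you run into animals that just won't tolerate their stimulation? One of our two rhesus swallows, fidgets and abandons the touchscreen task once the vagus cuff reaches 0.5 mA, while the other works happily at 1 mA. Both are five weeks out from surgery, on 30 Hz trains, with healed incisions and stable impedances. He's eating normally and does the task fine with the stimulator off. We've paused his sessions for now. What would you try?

My best bet is that he's feeling laryngeal or pharyngeal activation. Throat tightness and cough are common in people with vagus stimulators, tolerance varies widely, and it often improves with gradual titration. His cuff may also couple more efficiently, so 0.5 mA could be recruiting as much as 1 mA does in your other animal.

Pausing was sensible. Have your vet check his neck, voice and swallowing, then run a short session away from the task with video and heart rate monitoring, stepping up from 0.1 mA with sham trains mixed in and stopping at the first reaction. I'd consider these explanations in order:

1. Swallowing or throat movement locked to each train suggests ordinary vagal recruitment. Shorten the pulses to 100 to 250 µs if they're longer, and ramp each train if its length allows. Next try 20 Hz or shorter trains. Restart below his reaction threshold and add 0.05 to 0.1 mA every few comfortable sessions.

2. Visible neck or shoulder twitching, especially if it changes with head position, suggests current leakage or a shifted cuff. Stable impedance doesn't exclude either. Compare radiographs with any postoperative films, and try another contact pair or reversed polarity.

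3. Reacting to sham trains suggests that he has also learned to anticipate discomfort, though working well with the stimulator off makes this less likely. Rebuild with easy, well-rewarded trials at a current he doesn't notice.

Check when the trains arrive, too. If they overlap with juice delivery, they may be interfering with swallowing, and separating the two could be the easiest fix. Stop and involve the vet if you see marked bradycardia, retching, noisy breathing or coughing on fluids.

If his heart rate rises with each train, discomfort is the likelier reason, but the cuff may also enclose the sympathetic trunk, which runs beside or merges with the vagus in rhesus. To check, try 30-second trains under propofol with him breathing spontaneously. Expect slower breathing with little heart rate change. A persisting rise suggests sympathetic capture, though it wouldn't necessarily explain his intolerance.

If he plateaus after two or three weeks, run him at his comfortable level and confirm engagement with a marker such as a fall in expired CO2 or dilation of both pupils (dilation on the cuffed side alone may be sympathetic). Matching physiological effect is more defensible than matching current. I'd reserve revision surgery for a demonstrated cuff or lead problem.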